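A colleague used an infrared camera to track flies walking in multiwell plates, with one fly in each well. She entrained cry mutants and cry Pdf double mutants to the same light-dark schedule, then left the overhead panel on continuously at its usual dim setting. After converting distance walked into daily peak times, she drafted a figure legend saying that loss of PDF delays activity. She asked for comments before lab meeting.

Subtracting peak times at a single panel setting is customary, but here the answer depends on the setting. Flies lacking CRY still see light, and without PDF their phase varies with brightness while cry controls barely move. A delay of several hours in dim light can become an advance in bright light, whether a camera or a beam records it.

She should film about 30 flies per genotype at each of roughly 30, 300 and 1,000 lux, measured at the wells, holding temperature constant and noting the lamp type. Each fly's phase should come from a cosine fitted to day two, because double-mutant rhythms fade within about five cycles. Nine days of footage will also provide rhythmicity and period.

At each intensity, she should subtract the control circular mean from the mutant one and wrap it as ((difference + 12) mod 24) − 12. She should then bootstrap flies to compare those differences and repeat the series. For now, her legend can only describe a later peak at the measured lux, which brighter light may remove or reverse.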